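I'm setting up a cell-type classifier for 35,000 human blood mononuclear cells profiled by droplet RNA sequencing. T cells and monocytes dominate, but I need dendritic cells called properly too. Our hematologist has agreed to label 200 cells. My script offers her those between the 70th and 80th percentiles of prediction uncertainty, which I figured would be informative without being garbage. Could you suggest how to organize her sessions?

Change that window before she starts. It sounds cautious, but on cleaned data such a band generally yields a worse classifier than drawing cells blindly. Give garbage removal to a doublet detector and your quality filters, then let her work from the very top of the ranking.

For her first session, cycle through your expected types, dendritic cells included, picking the available cell with the strongest average marker expression until you have about 20. Use her labels to train a random forest on roughly 20 principal components.

In each later round, convert the predicted probabilities to entropy, H = −Σ p log₂ p, show her the ten highest-scoring unlabeled cells, and retrain. Eighteen rounds will use the budget. If a cell displays both T-cell and monocyte programs, she can veto it and take the next. Keep counts by type, since an overlooked subset can be confidently mistaken for its neighbor.

The size of the benefit is uncertain. You can measure it on annotated blood data by comparing held-out balanced accuracy with 200 random labels across about ten splits.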